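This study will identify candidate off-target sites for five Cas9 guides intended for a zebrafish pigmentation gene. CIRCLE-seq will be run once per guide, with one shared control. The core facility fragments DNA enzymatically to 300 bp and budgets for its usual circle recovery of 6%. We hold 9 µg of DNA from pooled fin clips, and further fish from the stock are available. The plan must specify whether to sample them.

We will collect additional fin clips. Six reactions at 250 ng require 1,500 ng of circles, and dividing by 0.06 gives 25 µg of input, leaving us 16 µg short.

When such a shortfall follows sonication, enzymatic fragmentation should be tried before further sampling, because it may recover much more DNA as circles. Our facility already uses it and obtains good recovery, so the deficit reflects the amount of starting material. We will extract another 20 µg to allow a margin, keep the workflow unchanged, and quantify circles before cleavage.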